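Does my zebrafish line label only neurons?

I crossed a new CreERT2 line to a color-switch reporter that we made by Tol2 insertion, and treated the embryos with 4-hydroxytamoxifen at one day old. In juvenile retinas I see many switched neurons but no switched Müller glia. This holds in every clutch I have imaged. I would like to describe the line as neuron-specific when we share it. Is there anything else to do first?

Yes, find out whether your reporter can label Müller glia. An insertion may express well in neurons and poorly in glia, leaving recombined glia dark. Every clutch carrying that insertion would then give the same misleading answer.

Cross the reporter to a driver known to recombine in Müller glia, and examine juveniles of the same age with a glial counterstain such as glutamine synthetase. If the glia still lack the switched color, this reporter cannot tell you whether your line captures them.

Also cross your CreERT2 line to an independent reporter at another genomic site, ideally a broadly expressed nuclear one already shown to work in juvenile glia. Keep the drug concentration and treatment window the same. For both reporters, count each labeled cell type per length of retina and as a fraction of all labeled cells.

If glia appear only with the second reporter, the first probably hid them. If both can display glia and neither does with your driver, the restriction is credible for that treatment. Until then, tell recipients that neurons were detected with your reporter and other cells may also recombine.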